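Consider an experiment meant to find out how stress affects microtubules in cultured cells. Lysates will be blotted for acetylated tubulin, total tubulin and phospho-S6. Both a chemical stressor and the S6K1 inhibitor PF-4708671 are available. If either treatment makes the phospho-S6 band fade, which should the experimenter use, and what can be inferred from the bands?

Try the stressor first, and compare the drug alongside it, with matched controls, before substituting. The reasoning starts from what each band records. Phospho-S6 reports catalysis, while phospho-Thr389 reports a modification of S6K1 itself. Catalysis can fall with that modification going either way: PF-4708671 raises it and lowers tubulin acetylation in unstressed PC3 cells, while sulforaphane lowers it and raises acetylation in mouse fibroblasts. Hence fading phospho-S6 establishes neither stress mimicry nor intact non-catalytic functions. When both treatments suppress phospho-S6 but acetylation diverges, treat them as different perturbations.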